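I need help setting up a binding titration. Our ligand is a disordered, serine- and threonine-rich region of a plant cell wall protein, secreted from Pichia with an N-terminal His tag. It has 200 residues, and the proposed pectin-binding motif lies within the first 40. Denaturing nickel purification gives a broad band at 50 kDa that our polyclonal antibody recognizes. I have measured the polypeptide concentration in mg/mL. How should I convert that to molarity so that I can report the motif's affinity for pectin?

Most people would divide by the calculated mass, about 22 kDa, and attribute the slow migration to sugars. That assumes the chain is intact. An O-mannosylated fragment could also run at 50 kDa, and it could copurify without its tag, probably through native histidines, although that mechanism is unproven. Since your motif lies beside the tag, you might be titrating material that lacks it entirely. Establish what is in the tube first.

1. Look for exposed lysines and arginines where yapsins might cut. Note whether cleavage would separate the tag and motif from the serine/threonine region and any histidine cluster, even three alternating histidines.

2. Compare an anti-His blot with your polyclonal blot, and make a C-terminally tagged version to examine the other end. Check a stained gel for small pieces that the membrane may not retain.

3. Above all, obtain Edman reads from the 50 kDa band and any other major bands, allowing for several starts. The maximum polypeptide mass is approximately (200 − starting position + 1) × 110 Da. A start at residue 91 would mean at most about 12 kDa, with no motif. Mass spectrometry searched with nonspecific cleavage supports identity, but an N-terminal peptide may come from a minor species, and glycopeptides may be missed.

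4. Check for sugars by periodic acid–Schiff staining and broad-specificity α-mannosidase, including enzyme alone. In the absence of N-glycosylation sites, staining and a downshift support O-mannosylation. Never use the digested band's size in your conversion, because residual glycans or contaminating proteases can distort it.

5. If you find cleavage, repeat the purification with inhibitors. The same pattern suggests that cutting happened beforehand. Sequence any product from a protease knockout too, since another protease may take over.

Once the starts, blots, resin binding and small fragments agree, and both ends are confirmed, divide mg/mL by the polypeptide mass in Da to obtain mol/L. If the motif is missing, obtain intact material before measuring its affinity.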